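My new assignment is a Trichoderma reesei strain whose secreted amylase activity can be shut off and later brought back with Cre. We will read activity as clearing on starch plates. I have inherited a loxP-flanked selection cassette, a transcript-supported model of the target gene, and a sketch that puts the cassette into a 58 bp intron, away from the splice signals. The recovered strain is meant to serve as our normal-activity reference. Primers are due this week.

The reference strain will still carry one loxP, so I should design for that allele first. The sketch assumes splicing will dispose of it. Yet I would be adding at least 34 bp, capable of forming a hairpin, to a tiny intron. That can cost considerable gene function even when every splice signal survives, although faulty splicing is only a suspected cause. My supposedly normal reference could clear starch poorly.

I will instead make the arms meet about 7 bp before the start codon, with no bases removed. The cassette should separate promoter from coding sequence, while the leftover site may have little effect. I will write out the excised allele, trim cloning extras and choose the orientation that introduces no start codon.

After confirming that a purified transformant has lost activity, I will apply Cre and look by PCR for wild-type length plus scar, with no cassette band.

Support for this choice is slim and other groups' experience is mixed. Before trusting the reference, I will follow clearing over time in several excisants, wild type and the disrupted parent, all inoculated equally.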